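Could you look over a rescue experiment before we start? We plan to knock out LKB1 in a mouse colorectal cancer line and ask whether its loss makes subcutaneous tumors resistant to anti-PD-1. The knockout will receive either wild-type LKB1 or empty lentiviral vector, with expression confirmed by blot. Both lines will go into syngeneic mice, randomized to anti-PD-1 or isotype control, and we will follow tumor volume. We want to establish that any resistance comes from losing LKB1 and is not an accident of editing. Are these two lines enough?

Go ahead with the two lines as planned. Wild type against empty vector is the right comparison for asking whether LKB1 loss causes a phenotype.

Add-back experiments become harder to read when a mutant is used to decide whether a function needs kinase activity. The K78I allele, often called kinase-dead, reportedly keeps about 10% of normal activity, so its rescue can be wrongly credited to scaffolding. That kind of claim calls for the inactive D194A allele. Your experiment restores only the wild-type protein, and your conclusion holds whether that protein works through catalysis, scaffolding or both.

Transduce the same knockout population with each vector, select the two lines in parallel, and implant equal cell numbers. Within each line, compare anti-PD-1 with isotype control, and then compare the size of that treatment effect between lines. This keeps a difference in baseline growth from being mistaken for a difference in drug response.

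If the empty-vector tumors resist treatment and wild-type LKB1 restores their response, conclude that loss of LKB1 causes the resistance in this model.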